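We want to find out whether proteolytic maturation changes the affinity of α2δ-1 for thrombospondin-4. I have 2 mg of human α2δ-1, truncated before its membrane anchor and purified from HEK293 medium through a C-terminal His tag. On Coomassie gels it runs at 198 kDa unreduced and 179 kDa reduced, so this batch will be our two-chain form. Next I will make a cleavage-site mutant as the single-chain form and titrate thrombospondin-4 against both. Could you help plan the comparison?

First establish that you have a two-chain form at all. Secreted, truncated α2δ-1 can show a drop like yours while being mostly uncleaved, for reasons still unknown. You could end up comparing two single-chain proteins and wrongly concluding that maturation has no effect. Do the following before making the mutant.

1. Work out from your construct how much mass would leave with δ. Expect about 11 kDa plus its glycans.
2. Run reduced and unreduced samples, stopping while small proteins are still on the gel, and blot for the C-terminal His tag. Tag in the reduced main band marks uncleaved protein. Freed, tagged δ runs near 25 kDa, and a weak band there beneath a strong large one suggests only minor cleavage.
3. Incubate one aliquot with 10 mM DTT overnight at 4 °C and another without. Desalt both and run linear-mode MALDI-TOF in sinapinic acid.
4. Subtract the reduced mass from the unreduced mass. A single chain should agree to roughly 0.1 kDa, whereas cleaved protein should lose the amount from step 1. Do not use the sequence mass as the reference, because glycans can add tens of kilodaltons.
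5. Check that the blot and spectra agree. If they conflict, repeat the reduction under denaturing conditions, since surviving disulphides can hold cut chains together. Neither test gives a precise percentage cleaved.

If the batch is mostly uncleaved, as is likely, use it as your single-chain sample. Such material binds thrombospondin-4 with an apparent dissociation constant around 200 nM, so titrate well above and below that. You will then need a processed partner whose cleavage has been verified in the same way. Native subunit is normally processed, but its anchor and source would add other differences. If your batch does prove mostly cleaved, proceed with the mutant and test that too before comparing affinities.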